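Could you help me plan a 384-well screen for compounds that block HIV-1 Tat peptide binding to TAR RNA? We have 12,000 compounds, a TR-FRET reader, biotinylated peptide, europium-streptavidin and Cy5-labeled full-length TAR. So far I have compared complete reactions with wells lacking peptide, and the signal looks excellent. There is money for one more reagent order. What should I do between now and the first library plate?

Most people would first titrate these reagents for the largest signal over background. With Tat-TAR, however, streptavidin detection can give a bright, largely nonspecific signal that competitors barely reduce, so real inhibitors look inactive. Moving biotin to the RNA is unlikely to help, and full-length TAR adds signal that does not need the binding bulge.

1. Order an N-terminally FLAG-tagged peptide covering the binding motif and a few native flanking residues, europium anti-FLAG, and a 5′-Cy5 hairpin of about 31 nucleotides.
2. Include bulge-deleted RNA with and without dye, arginine-substituted peptide with and without tag, and both unlabeled wild-type partners.
3. Choose the format by how much signal it loses in the controls. This step matters most. Calculate R = emission at 665 nm / emission at 615 nm. Either labeled mutant should bring R toward the no-peptide background, although mutant RNA may retain some signal. A tenfold excess of wild-type competitor should remove over half the signal, while unlabeled mutants should do little. Otherwise, change the tag or RNA length. Accept a dimmer format that passes.
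4. Cross-titrate peptide and RNA around 50 nM each. Titrate antibody separately around 2.5 nM, since excess lowers the signal.
5. Incubate partners with compounds for 30 minutes, add antibody, and read 30 minutes later.
6. Calculate Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| from uninhibited and competitor-treated wells. Screen once it exceeds 0.5.
7. Confirm hits by gel shift, then test Tat-dependent transcription, Tat-independent transcription and viability in cells. Expect to lose nearly all of them. Much greater potency in cells suggests another target.

This advice rests on one binding pair in one buffer. You can put your present reagents through step 3 with matching mutants and keep them if they pass.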